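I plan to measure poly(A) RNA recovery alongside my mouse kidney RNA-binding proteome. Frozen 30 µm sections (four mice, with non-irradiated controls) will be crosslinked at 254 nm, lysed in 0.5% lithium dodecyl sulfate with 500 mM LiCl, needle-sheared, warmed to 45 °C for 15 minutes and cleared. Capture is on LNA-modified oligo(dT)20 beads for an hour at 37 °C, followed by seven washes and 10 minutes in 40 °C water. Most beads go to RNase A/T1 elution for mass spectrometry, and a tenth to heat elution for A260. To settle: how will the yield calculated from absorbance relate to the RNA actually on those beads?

The obvious reading is that A260 gives the RNA on the sampled beads, at about 40 µg/mL per absorbance unit for a 1 cm path. Multiplying by eluate volume and then by ten gives the whole capture, nine-tenths of which goes to RNase elution.

Absorbance cannot distinguish RNA from DNA, so captured genomic DNA would inflate that figure. To matter, it would have to expose single-stranded A-rich tracts or remain tangled among the beads. In 500 mM LiCl, however, 45 °C is tens of degrees below the melting temperature of genomic DNA, leaving very little available to pair with the probe. Shearing, clearing and seven washes remove entangled material, and the 40 °C water step releases short, imperfect hybrids while LNA–poly(A) duplexes hold. DNA should therefore contribute little.

The straightforward reading holds for both irradiated and control sections. The calculated yield should be a good estimate of the RNA on the beads, within ordinary bead-splitting and elution error.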